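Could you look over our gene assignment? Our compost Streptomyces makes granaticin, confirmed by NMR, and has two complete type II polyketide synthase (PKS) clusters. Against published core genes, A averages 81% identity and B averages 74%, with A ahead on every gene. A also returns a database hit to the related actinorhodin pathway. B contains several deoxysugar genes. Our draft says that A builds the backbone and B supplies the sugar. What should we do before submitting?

First test whether B makes the whole molecule. Core gene identity mostly reflects ancestry, so the producer can lose every comparison and lack the hit to a related compound. Granaticin's attached sugar is the more discriminating clue.

1. Search the whole genome by tblastn with characterized granaticin sugar pathway proteins. Look for a complete set in one place, with a glycosyltransferase nearby.
2. If that set lies in B beside an intact ketosynthase, chain length factor and acyl carrier protein, provisionally assign both backbone and sugar to B. Involve A only if a required function is missing or experiments demand it.
3. Compare both clusters' transcripts in producing and nonproducing cultures.
4. Delete the ketosynthase of the cluster that tracks production, keeping the deletion in frame to spare neighboring genes. Granaticin should disappear and return on complementation.
5. Express that entire cluster in another host, with and without a SARP family activator, to test sufficiency.

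Support for this approach is limited and results differ between labs, so let your knockout decide what the paper claims.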